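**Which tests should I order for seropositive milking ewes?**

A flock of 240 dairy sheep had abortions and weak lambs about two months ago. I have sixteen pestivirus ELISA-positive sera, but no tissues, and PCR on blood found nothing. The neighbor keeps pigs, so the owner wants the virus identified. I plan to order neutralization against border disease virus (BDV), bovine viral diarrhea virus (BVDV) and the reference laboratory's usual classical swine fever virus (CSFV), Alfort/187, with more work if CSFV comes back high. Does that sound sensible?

**Best answer**

Put genotype 2 CSFV in that first order, because your trigger for more work may never fire. Sheep that have had the CSFV-related ovine pestivirus can show titers in the thousands against genotype 2, the low hundreds against BDV, and only the tens against genotype 1 strains like Alfort/187. Variation in the E2 glycoprotein may be the reason. Your plan would probably label such a flock as BDV.

1. Ask for Alfort/187 together with preferably two genotype 2 strains, such as Diepholz and Catalonia01. A serum can differ severalfold between those two. Extra genotype 1 strains will not fill the gap.
2. Complete the panel with BVDV-1, BVDV-2 and two BDV strains, one from your region. Add the ovine pestivirus if the laboratory can source it.
3. Have all viruses tested side by side to endpoint, allowing for titers around 30,000.
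4. For every serum, record the highest titer within each species. Never average the CSFV genotypes.
5. Divide the largest species value by the second largest. A ratio of at least four names the closest panel member, and anything less is indeterminate. The ewes should agree.
6. If genotype 2 is at least four times both BDV and BVDV, suspect a CSFV-related ovine pestivirus and refer the case to the veterinary authority to exclude CSFV. Even a titer above that against the ovine virus does not prove swine fever. Call it probable BDV only when BDV's lead also holds over genotype 2.
7. Use a CSFV E2 blocking ELISA for support, remembering that both viruses can make it positive.
8. Collect subsequent placentas, fetuses or weak lambs for sequencing. CSFV PCR aimed at the 5′ untranslated region can cross-react too.

The evidence is thin, covering recent infection with one isolate and only subgenotype 2.3 within genotype 2. How often true BDV or BVDV infections mimic the pattern is unmeasured, and old infections, mixed exposures or related viruses may differ. Sequencing is how you check your call.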